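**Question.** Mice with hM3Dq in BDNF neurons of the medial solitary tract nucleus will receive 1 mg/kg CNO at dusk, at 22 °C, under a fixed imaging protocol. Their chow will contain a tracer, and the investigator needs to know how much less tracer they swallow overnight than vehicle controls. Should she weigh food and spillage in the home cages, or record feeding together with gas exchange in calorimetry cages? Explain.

**Model answer.** Intake is being measured under heavy neural drive, which can suppress a behaviour by slowing the entire animal. At this dose the mice may cool and expend less energy, probably through a torpor-like response. A claim about appetite would therefore require titrating towards 0.03 mg/kg to spare temperature and expenditure.

That ambiguity matters only if one is explaining why intake fell. This investigator needs the amount swallowed under a fixed regimen, and an uneaten gram holds the same tracer whether the mouse is sated or torpid. She should keep the dose, weigh food in the home cages, subtract spillage, and multiply by the tracer concentration.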